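Poor conversion into dopamine neurons might suggest that human glial progenitors lack the capacity. In fact, the standard medium and cocktail shared with fibroblasts suit them badly. A different base without the cocktail works far better, possibly because glia need less chemical persuasion.

Similarly, genes missing from a SOAPdenovo-Trans assembly may seem absent from the sequencing reads. Stricter trimming can recover many, probably by removing errors that other assemblers tolerate. In both cases, a borrowed setting produces an apparent inability.

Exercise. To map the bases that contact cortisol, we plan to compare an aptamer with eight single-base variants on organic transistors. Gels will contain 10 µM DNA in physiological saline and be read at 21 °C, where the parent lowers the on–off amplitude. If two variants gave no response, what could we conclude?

Solution. Altered candidates are being assessed under the original's conditions. An alteration can move a working range without destroying the function, so failure at the old setting is ambiguous. The variants correspond to the glia or the sensitive assembler, and temperature to the medium or trimming. We could wrongly label two bases as essential for binding.

We could conclude only that these variants don't signal at 21 °C. The gel evidently reports neutral cortisol through capacitance, and this response can vanish or reverse with temperature while binding persists, probably because refolding changes. Whether these substitutions shift that silent window must be tested. Compare parent and variants in triplicate at 18, 21, 25, 30 and 35 °C, with nonspecific DNA controls, separate blanks and polarity recorded throughout. A specific response in either direction shows that binding survives. Since our question concerns binding itself, examine any variant that remains silent by calorimetry before calling its base necessary.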